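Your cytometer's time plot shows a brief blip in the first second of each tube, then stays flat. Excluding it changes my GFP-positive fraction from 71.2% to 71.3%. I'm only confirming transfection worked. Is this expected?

Yes, that's expected. The sample flow takes a moment to settle after a tube is loaded, and the flat trace afterwards shows that acquisition was stable. A shift of 0.1 percentage points is negligible, so you can keep or exclude that first second, as long as you treat the tubes alike. Your transfection worked, at about 71% GFP-positive.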